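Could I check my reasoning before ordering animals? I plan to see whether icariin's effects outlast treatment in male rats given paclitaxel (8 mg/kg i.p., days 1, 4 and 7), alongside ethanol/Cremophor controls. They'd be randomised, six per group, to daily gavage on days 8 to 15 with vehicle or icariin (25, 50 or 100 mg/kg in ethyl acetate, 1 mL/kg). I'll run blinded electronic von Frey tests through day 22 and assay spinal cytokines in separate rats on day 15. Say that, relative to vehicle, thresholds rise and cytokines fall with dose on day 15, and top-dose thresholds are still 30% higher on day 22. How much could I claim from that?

Let's start with what these methods assume. Von Frey testing was built around alert animals that can withdraw a paw normally, so we should ask whether ethyl acetate could mimic relief. We're giving about 0.9 g/kg, which hydrolyses rapidly to roughly 0.5 g/kg ethanol. That could briefly affect behaviour, and perhaps inflammation, but our vehicle rats get the same amount. Solvent alone can't explain a gradient with icariin dose, or a difference a week later. Testing before each day's gavage also avoids acute sedation.

Next, dosing by volume was designed for solutions and uniform suspensions. Icariin is a poorly soluble glycoside, so at 25 to 100 mg/mL we should expect a suspension. Settling would make the delivered doses less certain, but would tend to blur a real effect rather than create one. We should check uniformity, and aqueous methylcellulose would be gentler and easier to keep mixed.

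Finally, a washout assumes that the drug leaves. Icariin and its main metabolites clear on a scale of hours. Even allowing a generous half-life of one day, we'd have under 1% left after seven days, far below the exposure from our lowest dose. Lingering drug is therefore an unlikely explanation.

So your reasoning holds. Provided paclitaxel-plus-vehicle rats remain hypersensitive relative to the ethanol/Cremophor controls, we could claim that icariin dose-dependently reduces mechanical hypersensitivity and spinal cytokines in male rats, and that the top dose's behavioural benefit outlasts treatment by at least a week. Those controls will also tell us how much of the deficit that 30% recovers. We couldn't yet claim permanent reversal, nerve repair, that cytokines stay low on day 22, or that their fall caused the relief.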